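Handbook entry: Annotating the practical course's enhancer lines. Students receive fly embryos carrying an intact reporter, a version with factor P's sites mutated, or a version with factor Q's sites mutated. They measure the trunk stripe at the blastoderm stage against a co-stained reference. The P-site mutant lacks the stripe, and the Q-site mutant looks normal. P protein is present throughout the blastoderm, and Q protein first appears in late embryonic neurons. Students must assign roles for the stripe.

1. Check which factors share the scored cells. Essential sites can work by blocking a co-expressed repressor whose own sites look inert, and exposing that takes a double mutant. Q is absent at blastoderm, so this pair needs no double.
2. Subtract the intact reporter's normalized peak from each mutant's, staying within one batch because staining strength varies.
3. Record P's sites as plausibly activating, since their loss removes the stripe, and Q's as dispensable at this stage. Limit the claim to these sites, because no others were tested.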